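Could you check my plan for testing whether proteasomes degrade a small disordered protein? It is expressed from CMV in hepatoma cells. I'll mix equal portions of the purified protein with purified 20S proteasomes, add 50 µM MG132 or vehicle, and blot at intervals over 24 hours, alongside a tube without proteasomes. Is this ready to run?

Yes, although judging a broad inhibitor by the amount of an engineered gene's product often calls for care. If the product is still being made during treatment, altered production can pass for altered destruction. In living hepatoma cells, a day at that MG132 dose can lower the mRNA despite CMV, leaving severalfold less protein in cells and medium.

That requires ongoing gene expression, and your tubes have none. The promoter finished its work before purification, so each reaction starts with a fixed amount of substrate. Run it as written and compare each band with time zero. Loss that requires proteasomes and is slowed by MG132 supports direct degradation.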